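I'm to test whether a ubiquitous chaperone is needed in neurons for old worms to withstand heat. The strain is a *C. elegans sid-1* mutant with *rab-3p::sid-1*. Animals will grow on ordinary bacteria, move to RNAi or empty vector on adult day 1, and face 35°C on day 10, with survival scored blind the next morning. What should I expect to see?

Most people would worry about miswiring the developing nervous system, but feeding begins only after development is over.

What bothers me is that a single rule decides which cells count as neurons, and I'm applying it well past the age at which such rules are usually tested. Under new conditions, other cells can satisfy the rule and lend their properties to the intended group. Immunologists meet this when counting mouse innate lymphoid cells with a lineage reporter: T cells carry it too, and those showing little of their usual receptor slip into the count.

My rule is "expresses the transgene", and the chaperone is present in any cell that might join that group. So I expect poorer survival if neurons need it, but possibly the same result if only another tissue does. I'd be overstating the neuronal requirement.

The known culprit is the intestine, where *rab-3* transgenes can turn on around day 5 and permit RNAi. That could give me five days of gut knockdown before the heat, with unknown consequences. I'll measure fluorescent reporter silencing in gut and neurons on days 1, 5 and 10, alongside unrescued mutants, and repeat the challenge with intestinal *nhx-2p::rde-1* rescue. Without that evidence, my report must say "neurons, intestine or both".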